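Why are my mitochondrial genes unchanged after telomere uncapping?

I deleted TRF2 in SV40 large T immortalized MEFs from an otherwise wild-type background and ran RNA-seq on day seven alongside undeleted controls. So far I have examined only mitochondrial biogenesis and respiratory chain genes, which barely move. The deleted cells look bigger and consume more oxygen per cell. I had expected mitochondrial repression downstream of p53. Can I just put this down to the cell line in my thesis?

Check the rest of your data first, because p53 targets are probably induced. Large T holds back p53 protein but leaves its gene in place, and sustained uncapping can still turn on those targets and halt division.

Rank all genes by their signed test statistic and run enrichment with the Hallmark p53 set and a senescence set. Expect Cdkn1a high on the list. Other pathways can induce it, so look for support from Mdm2 and Gdf15, then measure the changes by qPCR.

If the signal is weak, verify that TRF2 and RAP1 fell, and use a colony assay to look for undeleted cells overgrowing the culture.

If the signal is clear, write that mitochondrial transcripts were largely unchanged despite induction of p53 targets. Evidence in such lines is sparse and partial dampening by large T remains possible, so repeat the comparison in nonimmortalized MEFs if you can.

Also divide oxygen consumption by citrate synthase activity, a proxy for mitochondrial mass. Your enlarged cells may simply contain more mitochondria.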